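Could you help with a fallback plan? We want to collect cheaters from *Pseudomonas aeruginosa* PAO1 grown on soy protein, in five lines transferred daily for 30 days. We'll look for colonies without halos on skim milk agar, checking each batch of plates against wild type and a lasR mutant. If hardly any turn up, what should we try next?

Most people would blame the plates, but your controls will catch a bad batch. I'd look instead at your use of one visible activity to certify a job with several stages. Such a screen passes anything whose defect lies beyond what it asks. Microscopists face this with the dye ethidium, which is taken to show large membrane pores but also enters cells that exclude bigger dyes.

Your halos mainly show LasB making the first cuts in protein, and say nothing about trimming the fragments. You might discard the very cheaters you want.

On casein, rpoS mutants clear milk normally while exploiting a secreted aminopeptidase, and can reach a quarter of the population. Soy may select them too, so go back to the halo formers. Replicate them onto ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate as the only nitrogen, alongside wild-type and rpoS controls. Keep those that barely grow, or fail, in 24 hours at 37°C. Then test these and several apparent cooperators on soy. Poor growth alone, together with a gain against a cooperator from 1:99, would settle it.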